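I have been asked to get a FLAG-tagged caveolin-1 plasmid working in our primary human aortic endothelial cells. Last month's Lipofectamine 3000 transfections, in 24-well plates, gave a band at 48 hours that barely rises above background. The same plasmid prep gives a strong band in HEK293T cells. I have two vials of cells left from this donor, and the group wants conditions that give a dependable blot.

My instinct is to add DNA, but that helps erratically, and leaving complexes on overnight can kill these cells. Delivery is probably only part of the trouble. Cytosolic plasmid can trigger cGAS–STING and TBK1/IKKε, whose interferon response suppresses the transgene. Blocking those kinases with MRT67307 should give me roughly four to five times more protein, even in complete medium.

I will seed 40,000 cells per well and use just 100 ng DNA the next day, which is 2.5 µg per million cells. The DNA and 0.2 µL P3000 go into 50 µL Opti-MEM, then sit for 10 minutes with another 50 µL containing 0.75 µL Lipofectamine 3000. I will add MRT67307 to 5 µM immediately before the complexes.

At 4 hours I will rinse and **add fresh medium with 5 µM inhibitor again**, because the first four hours alone are ineffective. I will wash it out at 24 hours and lyse at 48. The supporting evidence is limited, so I will blot an inhibitor-free transfection alongside and count FLAG-positive cells.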